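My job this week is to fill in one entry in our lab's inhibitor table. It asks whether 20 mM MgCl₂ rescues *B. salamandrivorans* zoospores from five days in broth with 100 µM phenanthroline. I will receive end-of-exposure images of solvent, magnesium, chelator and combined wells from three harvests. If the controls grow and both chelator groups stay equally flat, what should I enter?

I know of a case where flat wells mislead. After five days at 20 µM phenanthroline, cultures of this species that had magnesium or zinc partly recover in plain medium and outgrow those given chelator alone, despite showing no rescue during exposure. If the entry concerned that dose, or magnesium's usefulness in general, I would want a dose bracket and a reading after a medium change.

But this entry concerns 100 µM. After five days at that concentration, cultures fail to recover over four days in plain medium, with or without metal. The extra reading would give the same answer, and I don't need to know why they fail in order to record it.

I will do the ordinary analysis, checking the controls and comparing combined with chelator-only coverage while accounting for harvest. I won't call the spores dead, since area doesn't tell me that. If there is no gap, I will enter "no detectable rescue by 20 mM MgCl₂ during five days in broth with 100 µM phenanthroline."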